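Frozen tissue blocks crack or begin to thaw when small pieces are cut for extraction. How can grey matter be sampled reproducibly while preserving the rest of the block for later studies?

Let the block warm from −80 °C to about −20 °C in a cryostat before cutting. Brain is brittle at dry ice temperature, but at −15 to −20 °C it cuts cleanly while staying frozen.

1. Equilibrate one block at a time in its closed bag for 20 to 30 minutes, chilling blades, forceps and weighed tubes alongside it.
2. Photograph the face and choose the same anatomical position for each donor, avoiding obliquely cut cortex.
3. Cut a 2 to 3 mm slice from one end with steady pressure, and return the block to dry ice immediately. If it starts to chip, wait a little longer.
4. Remove meninges and white matter from the slice, keeping the full cortical depth so that every sample contains the same layers.
5. Divide it into 20 to 50 mg portions, weigh quickly in the cold tubes, and store everything airtight at −80 °C. Take spares now so that the block warms only once.

A chilled 2 to 3 mm biopsy punch is better for small targets. For thin cortex or matching histology, score along the white matter boundary and collect 50 µm sections, keeping OCT off the sampled tissue. Without a cryostat, equilibrate in a −20 °C freezer and cut on a metal plate chilled with it. For human tissue, use appropriate containment and cut-resistant gloves.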